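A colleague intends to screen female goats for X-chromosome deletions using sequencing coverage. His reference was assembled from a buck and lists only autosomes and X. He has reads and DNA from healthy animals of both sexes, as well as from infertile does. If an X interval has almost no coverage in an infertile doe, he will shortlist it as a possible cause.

Empty intervals arise when a reference contains DNA an animal lacks, including Y filed under another name. Tree shrew TS_3.0 has a megabase-scale male-only block labelled X, likely misassembled Y, so this buck's assembly deserves checking.

Using the healthy goats, he should calculate female-to-male depth per window, normalised to each animal's autosomes with zeros preserved. Ratios under roughly 0.3, a starting value for windows, indicate candidate Y, though higher ones cannot dismiss it. He should verify candidates by male-specific PCR and mask misplaced blocks before shortlisting deletions.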